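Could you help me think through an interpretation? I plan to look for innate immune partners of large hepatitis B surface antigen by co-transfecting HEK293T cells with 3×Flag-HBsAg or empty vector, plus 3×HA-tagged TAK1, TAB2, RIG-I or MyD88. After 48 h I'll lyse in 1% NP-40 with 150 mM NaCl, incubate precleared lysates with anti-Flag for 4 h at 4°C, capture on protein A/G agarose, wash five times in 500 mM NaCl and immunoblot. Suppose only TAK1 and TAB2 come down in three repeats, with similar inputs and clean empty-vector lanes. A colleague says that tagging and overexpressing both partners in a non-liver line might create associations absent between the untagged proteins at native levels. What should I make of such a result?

You could conclude that large HBsAg associates selectively with TAK1 and TAB2 in this system, which makes them good candidates to pursue.

Your colleague's concern would weigh most if the bait pulled down everything, or if the positives were simply the most abundant proteins. Here, RIG-I and MyD88 carry the same tag, are expressed at similar levels in the same cells, and stay behind. That argues strongly against tag-mediated binding or general stickiness. The clean empty-vector lanes exclude appreciable binding to the antibody or beads, and the association survives five high-salt washes in three experiments. TAK1 and TAB2 also belong to the same complex, so recovering both makes biological sense. Both are normally present in hepatocytes, so using HEK293T cells is no particular reason to doubt the hits.

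Overexpression can favour weak interactions, so this screen won't tell you how much complex forms in an infected liver cell, but you don't need that to choose candidates. Nor does it establish two direct contacts, because endogenous TAB2 could bridge HBsAg to tagged TAK1, or the reverse.

I would go ahead with the reciprocal pull-down, then immunoprecipitate HBsAg from an HBV-expressing liver line and blot for endogenous TAK1 and TAB2. After that, map the regions required and ask whether HBsAg changes TAK1–TAB2 assembly, TAK1 phosphorylation or NF-κB activation following stimulation.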